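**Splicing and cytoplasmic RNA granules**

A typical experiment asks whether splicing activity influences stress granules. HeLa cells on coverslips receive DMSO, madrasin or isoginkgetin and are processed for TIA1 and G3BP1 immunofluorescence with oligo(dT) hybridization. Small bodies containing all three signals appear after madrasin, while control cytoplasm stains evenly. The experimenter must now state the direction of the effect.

These images cannot establish it. The three signals are shared by several kinds of assembly, and resting cells have almost no granules to lose.

Begin by comparing the bodies with arsenite-induced granules. Canonical granules show line-profile peaks of eIF3b, eIF4B and RPS6, disperse in cycloheximide (100 μg/ml, 30 minutes), are inhibited by prior ISRIB (5 μM, 3 hours), and accompany increased eIF2α phosphorylation. Madrasin bodies show none of these features and are termed stress-like granules. No single criterion is decisive, and their link to splicing is unproven.

The essential experiment is a challenge. Incubate duplicate coverslips with DMSO or isoginkgetin (100 μM, 4 hours), adding 0.25 mM arsenite to one of each pair for the last half hour. Score granule area and the fraction of positive cells. Expect granules in almost all stressed controls but very few pretreated cells, probably because cytoplasmic mRNA has become scarce. Corroborate this suppression with pladienolide B, SF3B1 depletion and a second stressor. Few cell lines have been examined, so include a dose and time series.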